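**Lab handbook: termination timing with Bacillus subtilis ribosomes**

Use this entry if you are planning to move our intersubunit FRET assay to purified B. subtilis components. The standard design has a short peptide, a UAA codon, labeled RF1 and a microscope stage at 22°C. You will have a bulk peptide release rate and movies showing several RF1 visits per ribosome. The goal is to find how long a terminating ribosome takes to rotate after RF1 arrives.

1. **Begin with intact peptidyl-tRNA complexes, and start recording before adding RF1.** Purified E. coli ribosomes with very short peptides wait about 30 s to rotate at 20°C, a delay that release does not explain and repeat visits skip. Whether B. subtilis shares it is not established, so capture the first visit.
2. **Measure and stabilize the chamber temperature.** In E. coli preparations, the added time dwindles to about a second at 30°C, so avoid borrowing values from warmer runs.
3. **Film for six minutes at 10 frames per second with durable dyes.** Early bleaching selectively hides long waits.
4. **Time each ribosome from its first RF1 arrival to rotation.** Adding bulk release time to the dwell from a later visit would miss any delay peculiar to the first.
5. **Leave out recycling factor if you want later visits, and tabulate them separately.** They can outnumber first visits and dominate a pooled mean.
6. **Report the mean from first arrivals, with its temperature.** It answers the question whether or not the two groups differ, so use it as your termination wait.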